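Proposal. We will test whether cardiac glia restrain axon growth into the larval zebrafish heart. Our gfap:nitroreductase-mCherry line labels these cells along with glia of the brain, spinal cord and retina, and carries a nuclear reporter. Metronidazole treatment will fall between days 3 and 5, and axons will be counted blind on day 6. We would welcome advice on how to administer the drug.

Review. The sensitivity you have engineered extends well beyond the cells you mean to remove. In such cases uniform exposure hits every susceptible site, and the outcome cannot be assigned to any one of them. Delivery immediately upstream of one site, however, may favour it over the rest.

A bath would expose central and cardiac glia together, so extra axons caused by neural damage could be wrongly credited to the heart's own cells.

I recommend injecting into the caudal vein, which can deplete cardiac glia with no detectable retinal loss. Don't reject this because the dose is diluted roughly a hundredfold across the body: the heart probably receives it largely unmixed. Nor does entry into nervous tissue imply a killing dose there.

Pilot several doses, single and daily, against matched vehicle, starting with about eight larvae per group. Take the lowest exposure that depletes the heart, and reduce it if retinal mCherry also falls. Since your readout is neural, inspect the brain and spinal cord too, and confirm the axon phenotype by laser ablation with its own control.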